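Dear student,

An attachment that holds throughout preparation can give way as soon as it is pulled or flooded.

Makers of drug patches meet this when they laminate ready-cured silicone adhesive onto an acrylic layer. The assembled patch can separate on removal, leaving silicone behind. The likely reason is that silicone which has already set cannot wet and anchor to the acrylic.

Surface chemists meet it when they study how liquid salts spread on a thin carbon coating. The coating starts out complete, but enough liquid can lift or shift it, and droplets supposedly resting on carbon then sit on the exposed support. In neither case does looking intact beforehand guarantee much.

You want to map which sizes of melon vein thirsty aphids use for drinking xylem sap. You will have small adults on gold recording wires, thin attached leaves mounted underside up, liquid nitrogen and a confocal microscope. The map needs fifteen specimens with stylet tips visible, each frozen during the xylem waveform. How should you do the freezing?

Your measurement depends on a lightly attached object staying put as liquid arrives, and a rush of liquid can easily overcome such a hold. The aphid stands in for the silicone or carbon, while the nitrogen both floods and pulls. Aiming at the insect seems quickest, but tends to throw it off and draw out the stylets that identify the vein.

The patch maker improves the bond, and the chemist lowers the dose. Your remedy, which comes from practical experience, is to use the leaf as a shield.

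Strap it to a rotatable holder and anchor the wire there too. Once the aphid grips, turn it gently to hang beneath. At the xylem waveform, pour onto the opposite face while still recording. Cover immediately with powdered dry ice, then sever the leaf into 95% ethanol at −78.5 °C. Only one attempt in two or three will leave stylets in place, so allow 30 to 45 freezes, and more for dissection losses.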